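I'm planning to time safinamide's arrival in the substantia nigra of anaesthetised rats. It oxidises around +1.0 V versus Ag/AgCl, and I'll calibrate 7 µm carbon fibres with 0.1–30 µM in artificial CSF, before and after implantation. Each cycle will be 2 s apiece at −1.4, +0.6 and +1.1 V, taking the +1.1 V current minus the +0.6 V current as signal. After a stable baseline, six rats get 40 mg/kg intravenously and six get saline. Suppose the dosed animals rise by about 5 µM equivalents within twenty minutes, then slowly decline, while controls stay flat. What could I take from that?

The obvious reading is that safinamide reaches the nigra within minutes and then clears slowly. That's sensible for a small, fairly lipophilic drug given intravenously, and micromolar extracellular levels are plausible at 40 mg/kg.

What could undo it is that dopamine, noradrenaline and ascorbate also oxidise at +1.1 V. But they all oxidise well below +0.6 V, so they contribute at both steps and largely subtract out, whereas safinamide contributes only at the upper one. The cancellation won't be perfect, but a steady remainder just becomes part of your baseline. To imitate your signal, something would have to change after dosing, and change enough for its remainder to equal 5 µM of drug.

Could it? Safinamide inhibits MAO-B, so a change in catecholamines is conceivable, and saline wouldn't control for that. But extracellular dopamine and noradrenaline sit at roughly nanomolar to tens of nanomolar levels. Even a tenfold rise would be far short of 5 µM before the subtraction removed most of it. Ascorbate is more abundant, at a few hundred micromolar. If, for illustration, a tenth of its response survived subtraction, you'd need a sustained rise of roughly 50 µM, assuming similar sensitivity. I have no particular reason to expect that from safinamide, and it would be conspicuous in the +0.6 V current you're already recording.

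Meanwhile, the flat controls argue against drift, anaesthesia or the injection producing the curve, and calibrating before and after tells you how much sensitivity changed in the tissue.

So the obvious reading holds. You can take it that safinamide reaches the nigral extracellular fluid rapidly, peaks within about twenty minutes and then declines slowly. Report the height as approximately 5 µM by in vitro calibration, with the timing as your firmest result.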